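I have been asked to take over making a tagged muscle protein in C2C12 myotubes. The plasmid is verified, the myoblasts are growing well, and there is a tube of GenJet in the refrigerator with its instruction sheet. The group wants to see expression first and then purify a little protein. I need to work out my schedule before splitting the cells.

What matters most is that these cells still fuse after receiving DNA. The sheet would have me trypsinize them, transfect in suspension and replate, but that tends to leave rounded cells and a handful of faint myotubes. Perhaps detachment plus concentrated polymer stresses them, though that isn't established. I can't compensate with more cells, and I can't wait until they have fused, because mature myotubes hardly transfect. So I'll treat them where they are growing and differentiate them the same day.

That means seeding 300,000 per 35 mm dish about 36 hours ahead, aiming for 95% confluence. On the morning itself, I'll give 2 µg DNA and 8 µL GenJet 15 minutes at room temperature in 200 µL serum-free DMEM. That volume scarcely wets the layer, so I'll swap the dish's medium for another 200 µL of serum-free DMEM before dripping the complexes on. Putting the extra liquid in the dish lets the complexes form undiluted.

They get 20 minutes at 37°C. I see no reason to double the time or dose, since neither clearly helps. Then I'll add 2 mL warm growth medium and wait 3.5 hours, a workable interval that isn't necessarily the best.

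In the afternoon I'll rinse with PBS and put on 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. I'll replace it every day and harvest on day 7, since waiting much longer risks the layer peeling.

My first check will be for long myotubes in brightfield. If the tag fluoresces, I'll score five random fields at identical settings as fluorescent area times total intensity, and I'll run a Western either way. Support for all this comes from just one myosin fragment, so I'll seed spare dishes for a harvest time course.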